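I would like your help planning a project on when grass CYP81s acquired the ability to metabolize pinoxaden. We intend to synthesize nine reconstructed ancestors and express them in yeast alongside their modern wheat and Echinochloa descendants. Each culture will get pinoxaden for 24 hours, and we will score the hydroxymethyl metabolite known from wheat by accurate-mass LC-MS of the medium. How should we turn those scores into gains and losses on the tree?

Score the carboxylic acid together with the alcohol before you map anything. Wheat and Echinochloa CYP81s that oxidize pinoxaden give the acid in day-long yeast cultures, with no alcohol detectable in the medium, probably because the alcohol undergoes further oxidation. Your present scoring could mark even the active modern enzymes as negative, and each false negative could erase an origin or create a loss that never occurred.

I would organize the work as follows.

1. Set the targets from the de-esterified herbicide. Search for [M+H]+ 347.160 for the acid, 333.181 for the alcohol and 331.165 for the aldehyde. Expect the acid to carry the signal at 24 hours.
2. Establish the pattern in your host. Feed ancestors, modern enzymes and empty-vector controls in parallel, with samples at around 3 and 24 hours. Keep all three targets for every node.
3. Confirm the acid by MS/MS or a standard. Whenever it depends on the introduced P450, code that enzyme as active, regardless of the alcohol.
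4. Take every negative into microsomes and search for the same products. Each format overlooks some activities that the other exposes, so microsomes should not replace the cultures either. Some wheat CYP81s oxidize pinoxaden in live yeast while showing nothing in microsomes. Repeat conflicting assays at the same dose.
5. Check negative ancestors with tralkoxydim or chlorotoluron. Turnover tells you that the reconstruction yields a working enzyme, although a pinoxaden assay can still miss its activity. Code an ancestor that converts nothing at all as unknown.
6. At nodes flanking an apparent change, put alternative plausible reconstructions through the same assays.

Then build the character matrix with activity present for confirmed oxidation in either format, and absent only for functional enzymes lacking both products in both formats. Infer your gains and losses from that matrix.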